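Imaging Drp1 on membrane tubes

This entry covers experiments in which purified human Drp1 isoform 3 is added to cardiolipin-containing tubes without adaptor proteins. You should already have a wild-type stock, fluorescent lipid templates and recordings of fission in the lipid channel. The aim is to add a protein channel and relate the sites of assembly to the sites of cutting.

1. Prepare monomeric EGFP fusions or a BODIPY-FL iodoacetamide conjugate, because standard Alexa 488 maleimide labeling virtually eliminates lipid-stimulated GTPase activity. GFP also costs activity at either terminus, with no agreed better end.

2. Check solubility. BODIPY-FL can spare stimulation but may promote aggregation, and C-terminal fusions may be poorly soluble.

3. Most importantly, assay each probe alone, since unlabeled Drp1 conceals defects. Measure phosphate release by malachite green (1 µM protein, 1 mM GTP, 37 °C), with and without 100 µM lipid as 25:75 cardiolipin:DOPC liposomes. Reject probes whose stimulated-to-basal ratio is near one. Compare both rates with wild type, since a ratio can hide losses.

4. Incubate pure probe with tubes for ten minutes, wash and confirm retention, because tags can destroy binding.

5. Image a passing probe. The C-terminal fusion mixed with unlabeled Drp1, at 0.5 µM each, is workable.

6. Compare the fraction of tubes cut against unlabeled Drp1 at matched radii, and use less probe if it falls. Results differ between labs, so verify your own preparation.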